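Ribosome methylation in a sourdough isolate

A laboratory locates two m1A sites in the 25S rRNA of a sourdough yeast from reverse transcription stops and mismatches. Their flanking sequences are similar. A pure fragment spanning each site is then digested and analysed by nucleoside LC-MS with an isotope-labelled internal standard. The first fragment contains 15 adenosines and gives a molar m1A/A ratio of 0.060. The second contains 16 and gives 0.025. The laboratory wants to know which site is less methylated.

These ratios were measured on nucleosides from separate fragments, and sequencing served only to locate the sites. They can be converted to occupancies and compared directly.

Ranking becomes unsafe when the quantities themselves come from stops and mismatches. Reverse transcriptase copies some m1A correctly, and the proportion missed can differ between sites despite similar flanks. No polymerase contributed to the values here. Digestion removed the sequence context, while isolating the fragments beforehand kept the sites from being pooled.

Multiply each ratio by the number of adenosines in its fragment. The first gives 0.060 × 15 = 0.90 moles of m1A per mole, and the second gives 0.025 × 16 = 0.40. Since each fragment holds one site, the occupancies are approximately 90% and 40%.

The gap is far larger than the roughly 10% error expected of this measurement. Report both values with their uncertainty, and conclude that the second site is less methylated, at a little under half the level of the first.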